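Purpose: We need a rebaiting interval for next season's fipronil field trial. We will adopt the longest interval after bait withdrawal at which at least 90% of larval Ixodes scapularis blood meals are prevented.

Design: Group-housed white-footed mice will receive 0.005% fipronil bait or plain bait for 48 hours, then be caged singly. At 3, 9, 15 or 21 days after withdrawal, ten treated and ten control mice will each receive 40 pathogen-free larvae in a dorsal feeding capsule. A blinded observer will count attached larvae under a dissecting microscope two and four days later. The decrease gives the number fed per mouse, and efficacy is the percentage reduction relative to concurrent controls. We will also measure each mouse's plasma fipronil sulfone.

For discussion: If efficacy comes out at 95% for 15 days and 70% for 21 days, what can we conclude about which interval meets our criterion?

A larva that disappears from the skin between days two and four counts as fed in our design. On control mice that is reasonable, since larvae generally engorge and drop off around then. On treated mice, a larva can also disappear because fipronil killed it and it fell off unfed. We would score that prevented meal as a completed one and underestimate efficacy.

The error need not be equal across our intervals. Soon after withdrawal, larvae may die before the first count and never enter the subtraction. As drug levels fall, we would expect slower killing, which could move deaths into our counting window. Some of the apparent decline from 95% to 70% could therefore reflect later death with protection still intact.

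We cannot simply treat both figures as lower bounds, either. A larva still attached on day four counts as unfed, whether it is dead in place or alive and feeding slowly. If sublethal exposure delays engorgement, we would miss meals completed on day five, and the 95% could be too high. Could a larva also finish feeding within our window without lowering the count? Larvae are under a millimeter long and easily hidden, so one that we miss on day two can engorge and leave unrecorded. One that attaches late, or only becomes visible on day four, cancels another's departure. If poisoned larvae stay anchored by their mouthparts, treated mice could show almost no decrease while still producing fed ticks.

It would take very few. If controls yield 20 meals each, 95% means one meal per treated mouse, and missing just two more would put the true figure at 85%. Those results would therefore not establish that 15 days meets our criterion, and they would give no support to 21 days.

We will change the endpoint to replete larvae recovered from each mouse, which also keeps unfed casualties out of the total. We will cage each mouse over a water moat, search capsules and moats twice daily until feeding ends, and adopt the longest interval that reduces replete larvae by at least 90% against concurrent controls.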